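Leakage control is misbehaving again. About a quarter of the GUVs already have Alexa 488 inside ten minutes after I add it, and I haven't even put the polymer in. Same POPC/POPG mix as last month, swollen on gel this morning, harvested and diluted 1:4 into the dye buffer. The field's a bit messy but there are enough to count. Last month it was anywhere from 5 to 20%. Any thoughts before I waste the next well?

My best bet is that the prep itself is leaky. Gel swelling can leave residue in the membranes, especially with agarose, and 25% isn't far outside last month's already high baseline. The messy field fits too. Next I'd suspect osmotic shock or shear during dilution, then damage from bare glass.

Before using another well, measure the osmolarity of the swelling solution and dye buffer, and match them to within about 5 to 10 mOsm. Block the glass with 1 mg/mL BSA or casein for 20 minutes and rinse thoroughly. Transfer the vesicles into dye-free buffer with a cut tip, let them settle for 15 minutes, then gently add dye and image the same field at 2, 10 and 30 minutes.

- If nearly all stay dark, the trouble was dilution or the surface, and you can add polymer to that well.
- If some fill immediately and the rest stay dark, you have a defective subpopulation. Follow only the vesicles that excluded dye, run a buffer-only control alongside, and report the fraction you discarded.
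- If the filled fraction keeps climbing, remake the batch, because that drift will confound the polymer's effect.
- If only the field you've been watching fills, reduce the illumination.

For the next prep, use a thin film of 5% PVA, dried for at least 30 minutes at 50°C. Swell for 30 to 60 minutes and draw off the vesicles without touching or squirting the gel. Use fresh lipid if the stocks have been opened repeatedly since last month. I'd aim for about 5% filled or fewer.

If the baseline stays high, electroform the same mix in sucrose and dilute into matched buffer, which usually works at modest POPG fractions. Tight vesicles from the same stocks would point to the gel.

When you do add polymer, make it up in the same dye buffer so that neither osmolarity nor outside fluorescence jumps.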